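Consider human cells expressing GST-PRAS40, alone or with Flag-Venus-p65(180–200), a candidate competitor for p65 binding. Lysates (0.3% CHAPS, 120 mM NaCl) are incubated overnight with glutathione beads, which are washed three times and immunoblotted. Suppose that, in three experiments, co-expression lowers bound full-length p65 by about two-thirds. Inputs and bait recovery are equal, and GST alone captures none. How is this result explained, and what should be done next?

Let's put rough numbers on the three players. Endogenous p65 might be a few hundred nanomolar in the cell, while transfected bait and a stable Venus fusion could each reach one to tens of micromolar. For simple competition, a two-thirds drop needs free competitor at around twice its dissociation constant or more, with enough in total to occupy much of the bait. That is plausible. Equal inputs and bait recovery exclude loss of either protein or unequal bead loading, and the GST control excludes ordinary sticking.

Could Venus be responsible? It is about 27 kDa, against a little over 2 kDa for the fragment. But at 10 μM it contributes only about 0.3 mg/mL to a cytoplasm holding 100 mg/mL or more of protein, so crowding is negligible. To block binding by itself, it would need micromolar affinity for PRAS40 or p65, which we have no reason to expect. It could add bulk once the fragment has docked, but that still depends on the fragment binding at or near the interface.

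Now we compare timescales. Lysis dilutes everything perhaps ten- to a hundredfold, and short peptides typically exchange in seconds to minutes, against an overnight incubation. Dilution should weaken the competitor and let p65 rebind, so it is more likely to shrink the effect than create it. It does mean that two-thirds describes the pull-down and need not be the figure inside cells.

Our best explanation is that p65 residues 180–200 compete with full-length p65 for PRAS40 and probably form part of the binding site. Next we should blot the pull-downs for Flag, run a competitor dose series with a scrambled fusion or Venus alone as the comparator, and mutate this segment in full-length p65. Purified components would test direct binding, and endogenous co-immunoprecipitation and NF-κB target expression would show whether the disruption matters in cells.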